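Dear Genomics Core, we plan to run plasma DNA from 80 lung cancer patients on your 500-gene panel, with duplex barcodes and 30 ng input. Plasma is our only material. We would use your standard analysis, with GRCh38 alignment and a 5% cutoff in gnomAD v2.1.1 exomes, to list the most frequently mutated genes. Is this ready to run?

Dear colleague, polymerase errors are what most people fear with plasma, and your duplex barcodes largely deal with those. I would look instead at using other people's records as a substitute for each patient's own background. Such a subtraction leaves behind everything the records skipped, common or otherwise.

Here, unlisted inherited alleles would be credited to the tumors and push their genes up your ranking. Alleles carried by most patients can be missing from that release's annotations, and in tumor exomes v4.0 can remove around a quarter more variants. Whether your panel suffers similarly needs checking.

Please go ahead with sequencing, but request a different analysis. We should annotate identical normalized calls with both releases to measure the difference, never filling blanks with zero. For the final list, we should exclude variants above 5% in any current ancestry-matched exome, genome or local database. Finally, we should flag a survivor as possibly inherited if over half its carriers show allele fractions of 40–60%, even when no database lists it.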